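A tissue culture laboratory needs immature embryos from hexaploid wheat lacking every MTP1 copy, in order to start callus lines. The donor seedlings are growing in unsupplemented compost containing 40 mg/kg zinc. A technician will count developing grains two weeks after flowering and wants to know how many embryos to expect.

How many embryos are likely?

There will probably be none. Without MTP1, ordinary compost delivers toxic amounts of zinc to anthers and carpels, sterilising both.

Would soil with half the zinc solve this?

No. Height may recover, but selfed grain should still be absent.

What should the technician change?

She should wash the seedling roots bare, replant in equal parts sand and perlite, and supply complete nutrients with only 0.005 µM zinc three times weekly. Support comes from a single cultivar, so she should check grain set against wild-type siblings treated identically.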